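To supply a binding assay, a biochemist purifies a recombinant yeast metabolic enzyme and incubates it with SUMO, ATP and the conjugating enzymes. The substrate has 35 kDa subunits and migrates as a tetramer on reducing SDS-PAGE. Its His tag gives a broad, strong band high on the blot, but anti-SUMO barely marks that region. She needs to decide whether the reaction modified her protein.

Two things must happen for a SUMO band to appear: SUMO must be attached, and the antibody must reach it. A tetramer that resists SDS may retain enough structure to prevent the second event, even with its His tag exposed. Weak staining therefore fits either poor conjugation or hidden conjugates. Dismantling the tetramer separates these explanations, because covalently attached SUMO stays with its subunit.

Stop the reaction with N-ethylmaleimide and set aside a conventionally prepared aliquot. Subject matching aliquots to lengthy heating in 2× SDS buffer, comprising 20% glycerol, 4% SDS, 200 mM DTT, bromophenol blue and 125 mM Tris-HCl, pH 6.8. Since stability varies, sample 5, 15, 30 and 60 minutes at 95°C. Since heat can also destroy protein, accept the least treatment that nearly eliminates tetramer while increasing His-positive monomer.

Each SUMO adds roughly 15–20 kDa, so probe both preparations for His and SUMO near 50–55 kDa. Confirm new bands with SUMO protease, and include a known conjugate. Masking is little tested beyond kinases, making this comparison her check on whether it occurs here.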